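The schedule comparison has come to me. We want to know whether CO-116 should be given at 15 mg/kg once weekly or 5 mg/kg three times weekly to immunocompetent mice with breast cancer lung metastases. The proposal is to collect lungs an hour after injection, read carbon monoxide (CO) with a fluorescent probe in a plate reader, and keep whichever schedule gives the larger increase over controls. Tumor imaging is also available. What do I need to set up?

What I need is the schedule that restrains tumors, and fluorescence after one injection may not identify it. With headspace gas chromatography, CO-116 can slow EO771.lmb metastases in C57BL/6 mice while one-hour lung CO shows no rise. The likely explanation is that the animals' own CO hides a small, fleeting addition. My probe might behave differently, but I need to check that before giving it a vote.

First, I will run both intravenous schedules concurrently, each with its matched CO-depleted product and about six mice per group. The weekly totals are already equal. Weekly dosing works in immunodeficient mice with pancreatic metastases, where tumors can grow faster on it than on split dosing, but baseline differences between cohorts could explain that gap. I will not assume a winner.

Second, I will set the rule in advance. A schedule qualifies if it is tolerated and slows growth meaningfully, with a 95% confidence interval for the slope difference entirely below zero.

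Third, I will monitor weight and image bioluminescence weekly for four weeks. I will fit ln(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations clustered by mouse, with d giving that slope difference for each schedule against its control. Histology will confirm the response.

Fourth, I will test the probe in additional mice, early and at one hour, with a tissue-free blank and a CO-spiked homogenate. If either control fails, I will repair the assay. Fluorescence becomes a supporting marker only if it tracks response across doses.

Fifth, before reading anything into equal fluorescence, I will calculate 16×(standard deviation/difference)² from the probe's own scatter. Detecting half a standard deviation would require about 64 mice per group.

I will carry forward a schedule that meets my growth and tolerability rule, preferring the better tolerated if both do, even if its wells are no brighter than the controls.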